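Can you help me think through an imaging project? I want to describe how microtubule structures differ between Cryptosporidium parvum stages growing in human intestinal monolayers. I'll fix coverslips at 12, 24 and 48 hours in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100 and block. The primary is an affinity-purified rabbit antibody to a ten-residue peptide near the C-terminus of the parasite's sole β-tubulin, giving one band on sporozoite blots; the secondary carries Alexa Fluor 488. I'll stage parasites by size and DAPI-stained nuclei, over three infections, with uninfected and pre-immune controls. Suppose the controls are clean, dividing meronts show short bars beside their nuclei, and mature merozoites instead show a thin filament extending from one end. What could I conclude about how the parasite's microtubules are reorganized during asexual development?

The first consideration is what the antibody can see. A single band, a single β-tubulin gene and clean controls together make parasite tubulin the likely source of the signal. Tubulin tails can carry modifications such as polyglutamylation, however, which might mask a nearby epitope on some microtubules. To create a false transition, masking would have to hide bars almost completely in one stage and filaments in the other. That is much less likely than uneven brightness, particularly as both stages stain. Along with imperfect preservation in paraformaldehyde, it mainly limits claims that unstained structures are absent.

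Staging also deserves thought, because sexual forms are common by 48 hours and developing male gamonts are multinucleate. They could contribute some misassigned cells, but cannot explain a pattern also present at 12 and 24 hours, when growth is essentially asexual. Those earlier samples should anchor the description.

Finally, merozoites are small and tightly packed, so a thin fluorescent line could be one microtubule or several unresolved ones. This limits structural detail, but is unlikely to confuse a short bar beside a dividing nucleus with a filament extending from a cell's end.

The supported conclusion is that microtubule organization changes with asexual stage, from short nucleus-associated structures during division to a polarized, elongated structure in mature merozoites. The bars are most plausibly mitotic spindles or spindle-pole microtubules, while the filament is plausibly a cytoskeletal element built as the merozoite forms. Scoring both patterns against nuclear number would establish when the change occurs. Fixed images do not show that the bars turn into the filament, what the filament does, or how many microtubules it contains. Centrin and apical markers would test the spindle assignment and filament orientation, and expansion or electron microscopy would resolve its composition.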